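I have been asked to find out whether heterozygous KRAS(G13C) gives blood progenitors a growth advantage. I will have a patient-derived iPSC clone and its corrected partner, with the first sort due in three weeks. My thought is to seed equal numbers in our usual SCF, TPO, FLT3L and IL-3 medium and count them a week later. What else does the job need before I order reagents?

I should compare the genotypes in SCF plus FLT3L, with and without IL-3, alongside our usual medium. In SCF plus FLT3L, these mutant progenitors cycle more and die less than isogenic wild type. With IL-3 they yield fewer cells, so my original plan would miss their advantage. Results differ between labs, so I will check our pair across three differentiations, expecting the ranking to flip. On day seven I will measure viable number with counting beads, cycling with EdU and death with Annexin V/7-AAD, then report the direction I find for each medium separately.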